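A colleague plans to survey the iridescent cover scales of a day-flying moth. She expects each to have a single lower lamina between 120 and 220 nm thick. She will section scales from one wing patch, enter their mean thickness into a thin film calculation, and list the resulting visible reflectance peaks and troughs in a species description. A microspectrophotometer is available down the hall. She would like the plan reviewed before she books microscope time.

Record underside spectra from the patches being sectioned, and compare them with the calculation before listing any wavelengths. In Junonia and Precis cover scales, peaks and troughs can fall roughly 60 nm to the red of an ideal film based on sections. Thickness fitted from those spectra then comes out about 20 nm above the sectioned value. Results vary between labs, and whether the effect extends to this moth is unsettled, so she should check for it on her own equipment.

1. Choose several evenly colored patches of different hues, and reserve some for testing any correction.
2. Measure a known reference film on both instruments. If it reads wrong, fix the measurement first.
3. At each section, tilt the stage until the lamina's visible face switches from upper to lower. Take at least twelve measurements across at least three scales per patch.
4. Model a film in air with an index of 1.56. Average over the measured thicknesses and the illumination cone, which is 0–30° at a numerical aperture of 0.5. This and the tilting procedure are workable choices, though not proven better than others.
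5. Compare mean peak and trough positions with the model. Small differences on both sides of zero need no correction. Differences that consistently run one way call for calibration, even when error bands overlap.
6. In that case, fit a wavelength or thickness offset to the moth data, without borrowing the butterfly values. This is the first remedy to try, but its accuracy is not established, so test it on the reserved patches.

The comparison can reveal an offset or a miscalibrated instrument. It cannot tell which thickness is true, so she should give both estimates if they disagree. She should publish measured wavelengths where she has them, and use corrected predictions only if they do better on the reserved patches.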